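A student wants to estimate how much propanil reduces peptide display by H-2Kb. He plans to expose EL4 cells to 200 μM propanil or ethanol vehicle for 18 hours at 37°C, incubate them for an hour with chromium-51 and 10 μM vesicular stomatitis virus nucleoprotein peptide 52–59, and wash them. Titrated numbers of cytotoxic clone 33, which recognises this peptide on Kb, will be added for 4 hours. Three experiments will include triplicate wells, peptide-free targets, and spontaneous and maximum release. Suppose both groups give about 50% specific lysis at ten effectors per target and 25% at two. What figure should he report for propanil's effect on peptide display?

The detail that matters is the 10 μM peptide pulse. Cytotoxic clones commonly recognise targets loaded with picomolar to nanomolar concentrations of their optimal peptide, and they need very few peptide–MHC complexes to kill. This dose is probably a thousandfold or more above what is needed, as a rough estimate.

For equal lysis to mean equal display, killing would have to fall when the number of complexes falls. Here, propanil could remove half, or even nine-tenths, of the Kb–peptide complexes and still leave enough to trigger the clone fully. The drop from 50% to 25% lysis with fewer effectors does not resolve this. It shows that killing depends on effector number, which remains true when every target carries excess antigen. Replicates and release controls make the lysis values reliable without making them sensitive to display.

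He should therefore report no figure for the effect on peptide display, and in particular should not report 0%. He can say that propanil did not detectably change lysis by clone 33 of targets pulsed with 10 μM peptide. Because the peptide is supplied ready-made, the assay also bypasses normal antigen processing.

To obtain an estimate, he should titrate peptide from micromolar down to picomolar at a fixed effector ratio and compare the concentrations giving half-maximal lysis, alongside flow cytometry for surface Kb. A shift would measure functional presentation, while a percentage reduction in display requires measuring the peptide–Kb complexes directly.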